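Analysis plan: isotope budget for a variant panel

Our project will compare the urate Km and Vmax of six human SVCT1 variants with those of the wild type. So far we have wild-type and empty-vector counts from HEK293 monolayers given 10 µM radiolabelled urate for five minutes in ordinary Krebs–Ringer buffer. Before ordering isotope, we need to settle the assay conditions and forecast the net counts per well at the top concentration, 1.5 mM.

The series will run at pH 10 to keep urate dissolved, and the forecast will use a pH correction factor of 1. Halving the signal for dianion formation and trimming it again for alkaline stress would more than double the order needlessly. Wild-type SVCT1 takes up urate about equally well at pH 10 and pH 7.4 over five minutes.

At fixed radioactivity per microlitre, expected net counts equal current net counts × (Km + 10)/(Km + S), with concentrations in µM. A provisional Km of 1,500 µM therefore predicts about half the present signal at the top concentration, entirely from saturation.

The tolerance rests on little replication and may not extend to variants. Before placing the full order, we will assay each construct at 10 µM in neutral buffer and in sodium-matched buffer containing 20 mM CAPS at pH 10. After subtracting each buffer's empty-vector uptake, we will estimate the protein-normalised alkaline-to-neutral ratio and its confidence interval.

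Constructs with ratios near one, linear uptake and intact monolayers will proceed, yielding constants specific to pH 10. The others will be compared by neutral clearance.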